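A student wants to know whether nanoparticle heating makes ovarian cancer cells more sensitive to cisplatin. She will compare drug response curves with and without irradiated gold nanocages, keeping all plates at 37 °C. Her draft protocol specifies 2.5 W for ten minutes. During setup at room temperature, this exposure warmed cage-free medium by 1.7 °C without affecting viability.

**1. Could she credit a shifted drug curve to the nanocages?**

She could not yet do so, because she should expect 2.5 W alone to injure warm cells. The tolerable output may shrink by a factor of three to five, to roughly 0.5–0.8 W. Calculating thermal dose at 38.7 °C misses this risk. Damage begins around 41–45 °C, and the illuminated cells may be hotter than the surrounding medium.

**2. What should she do before adding cisplatin?**

She should restart at a tenth of her setting, giving cage-free cells 0.25, 0.5, 0.75, 1 and 1.25 W in the final heated arrangement. The next day, she should count cells, stain for death and divide background-subtracted metabolic signal by that of unexposed wells heated alongside them. This check matters because the size of the drop is thinly documented and its cause is unsettled.

**3. When can the drug comparison begin?**

It can begin once a power below the first decline preserves 90% viability in three experiments, and her nanocage dose proves harmless alone. She should retain light-only and cage-only controls throughout the cisplatin series.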